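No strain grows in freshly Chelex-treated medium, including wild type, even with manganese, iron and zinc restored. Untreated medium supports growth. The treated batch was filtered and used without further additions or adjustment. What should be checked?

Check magnesium first. Chelex removes magnesium and calcium along with the trace metals, and restoring manganese, iron and zinc leaves the cells without an ion they need in bulk. Add both back from sterile, high-purity stocks at your recipe's concentrations, typically 1 to 2 mM MgSO4 and 0.1 mM CaCl2.

Measure the pH too, because sodium-form Chelex can leave medium quite alkaline. Match it to the untreated batch with trace-metal-grade HCl and filter again. Do this before adding metals, since iron and manganese can precipitate at high pH.

One overnight test with wild type will separate these causes. Set up treated medium containing your three metals with magnesium and calcium added, with pH corrected, with both changes, and with neither, alongside untreated medium.

If both changes together fail, restore any other trace metals in the recipe, such as copper or cobalt, and check your zinc dose, which can be toxic in stripped medium. Also test a 1:1 mix of treated and untreated medium. Growth suggests something is still missing, while failure points to an inhibitor, such as material leached from unwashed resin.

For the next batch, rinse the resin thoroughly with ultrapure water and treat only the buffer, nitrogen and carbon components. Then adjust the pH, filter into plastic, and add magnesium, calcium and trace metals last.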